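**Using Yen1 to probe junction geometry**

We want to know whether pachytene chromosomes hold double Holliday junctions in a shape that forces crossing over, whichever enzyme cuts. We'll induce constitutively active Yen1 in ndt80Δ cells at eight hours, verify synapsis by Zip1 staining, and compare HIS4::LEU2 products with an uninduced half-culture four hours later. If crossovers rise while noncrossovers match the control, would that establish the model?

**Best answer**

You would be reading equal totals as evidence of no contribution, in a system with material still flowing through it. But two routes that draw on one stream of precursors can trade output. One gains what the other loses, and the total barely moves.

Here the stream comes from double-strand breaks, which continue during ndt80Δ arrest. In the control, they steadily become noncrossovers. In the induced half, Yen1 probably cuts some of their early intermediates, reducing that output while making noncrossovers of its own. Crossovers have little background to displace, so they show up clearly. The pattern you describe is just what an unbiased enzyme gives while breaks continue, and it would not establish any constraint on geometry. With breaks stopped, this Yen1 yields about equal amounts of each product.

Your probe needs a normally formed pool of junctions with nothing new entering. Don't remove Sgs1 throughout meiosis to silence the background, because the crossover-designated junctions you care about need it to form efficiently. Use a REC104-FRB anchor-away strain, adding 1 µg/mL rapamycin at roughly seven hours. Check that noncrossovers level off with rapamycin alone while continuing to climb without it. At the plateau, about an hour after the drug, add 4 µM β-estradiol, and judge your model by the two products' increases within that culture through twelve hours.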